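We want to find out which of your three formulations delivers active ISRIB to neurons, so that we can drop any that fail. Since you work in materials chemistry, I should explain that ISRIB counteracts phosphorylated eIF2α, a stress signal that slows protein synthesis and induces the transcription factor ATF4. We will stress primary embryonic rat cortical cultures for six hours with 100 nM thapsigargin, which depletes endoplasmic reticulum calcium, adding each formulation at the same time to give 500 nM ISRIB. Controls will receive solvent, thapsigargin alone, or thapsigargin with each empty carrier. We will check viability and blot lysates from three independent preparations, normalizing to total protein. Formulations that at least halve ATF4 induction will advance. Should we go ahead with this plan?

A formulation will be dropped if ATF4 stays high, so I need to know whether successfully delivered ISRIB would necessarily bring it down. Phosphorylated eIF2α inhibits eIF2B, a factor needed to start protein synthesis. ISRIB stabilizes active eIF2B, but enough phosphorylated eIF2α forces that factor into its inhibited state regardless. The drug therefore works against moderate stress and loses effect under strong stress. Although 500 nM is well above its usual effective concentration, extra drug cannot remove that ceiling.

Where would six hours of 100 nM thapsigargin put these neurons? ISRIB can work at that dose in cell lines, but thapsigargin inhibits the calcium pump essentially irreversibly, and the balance between phosphorylated eIF2α and eIF2B varies with cell type. I cannot assume these cultures will fall within the responsive range. None of the controls contains unformulated ISRIB, so three excellent carriers could all miss the cutoff and look exactly like three delivery failures.

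A false pass worries me less. Dying cells or a carrier that suppresses protein synthesis could lower ATF4, but the viability measurements and empty carriers should expose that. Blot variability also seems manageable, since total protein normalization and three independent preparations are reasonable for detecting a halving of a strong signal.

Slow release could penalize a carrier added at the same time as the stress. However, ATF4 protein turns over within roughly an hour, so drug arriving even a few hours late should still lower it by harvest, provided the cells can respond.

I would not yet use this plan to drop formulations. The risk of an unresponsive assay is substantial, though I cannot say it is more likely than not. First test 500 nM free ISRIB in these cultures across a short thapsigargin dilution series, choosing a dose at which ATF4 is clearly induced and the drug suppresses it by well over half. Then include free ISRIB in every formulation experiment, counting a failure only when that control works.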